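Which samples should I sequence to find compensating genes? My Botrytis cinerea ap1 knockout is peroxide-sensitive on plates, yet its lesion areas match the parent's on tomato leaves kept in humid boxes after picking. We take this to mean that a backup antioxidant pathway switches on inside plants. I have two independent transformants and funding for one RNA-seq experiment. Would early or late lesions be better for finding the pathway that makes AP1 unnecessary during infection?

Lesion areas arise from a contest between a particular fungus and a particular tissue. Equal lesions can mean that the fungus has a backup, or that the tissue scarcely tests the missing function. Detached tomato often conceals detoxification defects, and losing AP1 can reduce virulence on other hosts. You could spend your budget explaining compensation that does not exist, so establish the phenotype first.

1. Verify that both transformants agree and have normal unstressed germination and growth.

2. Run them and the parent together on your tomato leaves and on attached bean, Nicotiana benthamiana and Arabidopsis. Do not substitute Arabidopsis alone, because it can miss the ap1 defect too. Allow three runs, five plants per host and at least three inoculations per plant and strain.

3. Apply ungerminated conidia at 100,000/mL, keeping the inoculation format constant within each host. Pregerminated spores tolerate oxidants better and can shrink the difference.

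4. Score after 48–60 hours. Express infected area minus droplet area relative to the parent's mean for that host and run, and tally the proportion of inoculations producing lesions.

5. Model size with strain, host and strain × host, allowing for run and plant. Where the interaction is supported, give separate host estimates.

6. Test the link to host oxidants on normal and RBOHD activation-impaired Arabidopsis, which is preferable to the knockout with its altered growth and hormones. Include a sod1 or ap1 sod1 strain so that there is a defect to rescue. Calculate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with its confidence interval. This discounts the parent's own gain. R above one supports preferential rescue of that strain, which will probably be partial.

Then choose your samples. If ap1 is attenuated on some hosts, sequence both strains on one revealing and one permissive host. The host ranking rests on little evidence, so trust your own panel, and compare attached with detached tomato before blaming species.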